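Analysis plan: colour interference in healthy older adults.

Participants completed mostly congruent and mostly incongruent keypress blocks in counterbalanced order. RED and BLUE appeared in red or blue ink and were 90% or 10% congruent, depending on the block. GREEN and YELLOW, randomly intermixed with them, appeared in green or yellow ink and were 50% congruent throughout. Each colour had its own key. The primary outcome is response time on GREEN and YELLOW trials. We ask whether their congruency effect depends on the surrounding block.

Rationale. A recurring word retrieves the response given at its last appearance, often several trials earlier. This can mimic control when the analysed words have different congruent proportions across blocks. Our outcome words have a fixed proportion. Their last response has a one-half chance of being required again, on congruent and incongruent trials in either block. These matches therefore cannot be expected to create an interaction, and we will use the conventional analysis.

Model. We will retain correct GREEN and YELLOW trials that follow a correct response. We will code congruency and block type as ±0.5 and fit `cong * block_type` with random intercepts and slopes by participant. If block position moderates the interaction, we will analyse first blocks separately.

Interpretation. We will report the interaction with its confidence interval. A smaller congruency effect in mostly incongruent blocks will be read as evidence of control that extends to unbiased words.

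Verification. Published evidence on the retrieval account is mixed. Readers can check its irrelevance here by tabulating response matches by congruency and block in our trial files.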